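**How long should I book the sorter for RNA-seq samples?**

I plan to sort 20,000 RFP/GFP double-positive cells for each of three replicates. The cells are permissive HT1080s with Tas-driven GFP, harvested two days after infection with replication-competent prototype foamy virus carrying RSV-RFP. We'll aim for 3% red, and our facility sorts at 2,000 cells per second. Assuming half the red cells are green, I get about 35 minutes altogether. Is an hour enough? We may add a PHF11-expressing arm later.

Plan on nearly three hours of sorting, before losses and setup. With that reporter, only around one red HT1080 cell in ten is green on day two, so your estimate is fivefold short. High overlap is what you get when RFP is tied to Tas through 2A.

1. Work out the input as N = k/(f × p), with k the target yield, f the red fraction and p the green share of red cells. Here, 20,000/(0.03 × 0.1) is 6.7 million cells per replicate.

2. Convert that to time. At 2,000 cells per second, each replicate takes 56 minutes. Divide by your facility's expected recovery. If that were 70%, you would need about 9.5 million cells and 80 minutes each.

3. Refine p on an analyzer beforehand. Infect at low multiplicity with your virus and a Tas-2A-RFP control, add 10 μM raltegravir after 24 hours, and measure on days two and four. If only your virus has low overlap, put its value in the formula. If both do, check the indicator with separately supplied Tas. If both overlap well, shorten the booking. If overlap climbs, account for that delay when choosing the harvest day.

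4. Budget PHF11 on its own. Expect it to reduce the green share about tenfold and the red fraction about threefold. That means 200 million cells and some 28 hours per replicate before losses, so consider a low-input library for that arm.

5. Record RFP titer and green share for every sample, as either alone understates PHF11's effect. If you also keep red-only cells, label them by color, and reserve "latent" for cells shown to reactivate.

For the three current replicates, have about ten million cells ready for each and reserve five hours including setup.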